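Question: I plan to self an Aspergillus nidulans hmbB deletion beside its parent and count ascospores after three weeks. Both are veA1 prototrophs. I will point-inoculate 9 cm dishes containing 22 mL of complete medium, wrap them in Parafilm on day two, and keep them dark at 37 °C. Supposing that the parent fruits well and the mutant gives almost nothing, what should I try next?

Best answer: Most people would suspect mismatched veA alleles, but yours are the same. I would look instead at your use of one customary environment for two different subjects. A default is usually chosen because it suits the familiar case, so anything with other requirements gets underrated while the control looks fine. A plant chitinase can cut chitin fragments after routine extraction and assay at pH 5, yet seem inactive on related signalling molecules that it cuts under revised conditions. Acidity or protein instability may be responsible.

Here the parent is the easy substrate, since it fruits with or without a seal. Its success cannot show that the mutant is suitably aerated, and you could underestimate the mutant's yield several hundredfold.

What this mutant needs is not something you could guess. More wrapping is the wrong direction, and simply unwrapping an ordinary plate also gives tiny, nearly barren cleistothecia. It forms normal-sized ones on deep, unsealed agar, probably because it needs intermediate oxygen restriction, although the evidence is limited.

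Pour 40–45 mL per dish for both strains, leave the lids on but unwrapped throughout, and avoid airtight boxes. Keep sealed and ordinary unsealed plates for comparison. Search the colony perimeter for the few large bodies, and crush at least ten individually. Abundant spores take four to six weeks, but viability falls to about zero by six, so move your main count to week four.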